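Someone reading a protein blot would naturally take a band just above the predicted mass for a sugar-bearing form. For proteins that cross membranes many times, it can instead be an aggregate created by heating the sample in detergent.

Someone restoring copper and zinc to the enzyme SOD1 would similarly credit the metals if it stopped aggregating. Yet the treatment can also oxidize its cysteines, which may be responsible. Both workers risk overlooking a form made by their own procedure.

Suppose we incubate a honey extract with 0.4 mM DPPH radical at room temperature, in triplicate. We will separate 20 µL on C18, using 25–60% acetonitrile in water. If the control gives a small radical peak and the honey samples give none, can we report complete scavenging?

Again, an easily altered molecule meets supposedly neutral handling, which can deplete it by making a relative.

| Case | Handling | Form created |
|---|---|---|
| Blot | Warm detergent | Aggregate |
| SOD1 | Metal addition | Oxidized protein |
| DPPH | Aqueous separation | Reduced DPPH-H |

We cannot report it. The honey might remove only part of the radical and the run the remainder, exaggerating its potency.

Water-rich gradients destroy DPPH in transit, in some conditions a full 1 mM. First inject DPPH without honey at six levels from 0.5 to 3 mM, using the actual gradient. Locate the plateau in the ratio of radical area at 517 nm to DPPH-H area at 330 nm. It may start near 2 mM, so run the assay at 2.5 mM if your curve agrees.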